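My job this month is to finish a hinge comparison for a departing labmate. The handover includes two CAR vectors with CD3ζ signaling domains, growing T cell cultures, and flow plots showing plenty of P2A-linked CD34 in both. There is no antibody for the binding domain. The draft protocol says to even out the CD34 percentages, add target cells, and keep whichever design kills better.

Run an anti-CD3ζ western blot before evening out anything. I am putting that first in the protocol because abundant CD34 can coexist with almost no CAR in just one of two similar vectors, and I could reject a perfectly good hinge. An antibody to the cytoplasmic region should reveal a band heavier than native CD3ζ and absent from untransduced cells. Similar intensities, corrected for loading and CD34 fraction, let me proceed. A nearly empty CAR position means expression failed, so I would check the plasmid sequence and try that design without CD34.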